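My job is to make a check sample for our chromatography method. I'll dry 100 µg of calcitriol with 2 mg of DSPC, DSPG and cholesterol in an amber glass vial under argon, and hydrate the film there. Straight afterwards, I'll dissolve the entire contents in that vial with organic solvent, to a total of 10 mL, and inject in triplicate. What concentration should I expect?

Light and oxygen are the familiar threats to calcitriol, but amber glass and argon cover those.

I am, though, predicting a carrier's drug content from its ingredients. That goes wrong when the carrier rejects its cargo and a later step takes the rejected portion away. After extrusion and dialysis, DSPC liposomes with cholesterol hold only about 2% of their calcitriol, whatever their charge, where DOPC ones hold about 60%. Tight chain packing is probably responsible.

But that loss needs an exit, and my sample has none. Nothing is filtered, dialysed or poured off. Any calcitriol that stays out of the bilayers is still in the vial when the solvent goes in, and gets counted with the rest.

The ordinary calculation stands. At 2.4 nmol per µg, 100 µg in 10 mL should read about 24 µM, and I'll prepare the sample as planned.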